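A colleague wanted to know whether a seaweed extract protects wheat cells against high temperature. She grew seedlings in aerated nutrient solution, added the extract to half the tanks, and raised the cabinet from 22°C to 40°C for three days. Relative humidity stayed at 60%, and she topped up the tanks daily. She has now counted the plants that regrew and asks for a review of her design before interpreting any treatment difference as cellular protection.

These counts cannot establish cellular protection, because an extract that merely closes stomata might also improve survival. Full tanks do not stop leaves from losing water faster than roots deliver it.

Her treatment increased drying along with temperature. Air vapor pressure deficit is 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100) kPa, with T in °C, and hers rose from about 1.1 to 3.0 kPa.

The essential revision is to heat treated and untreated plants at both 60% and nearly 100% humidity, for a duration that leaves some alive and some dead. If the extract's benefit diminishes in moist air, water conservation probably contributes. Any benefit that persists makes cellular protection worth investigating.

She should also measure stomatal conductance, follow leaf water content for 36 hours or more, and record leaf and tank temperatures. The expectation that saturated air improves survival rests on limited evidence from young rice, and wheat could depend more on evaporative cooling. If her plants at 60% are no hotter, yet become drier and die more often, dehydration is the likely explanation.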